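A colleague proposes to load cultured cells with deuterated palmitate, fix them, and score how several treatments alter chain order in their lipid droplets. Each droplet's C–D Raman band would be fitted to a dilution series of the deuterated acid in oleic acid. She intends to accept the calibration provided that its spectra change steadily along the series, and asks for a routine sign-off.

The acceptance test would pass an unsuitable calibration. These acid mixtures do change along the series, but no proportion reproduces the ordered droplets of fixed HeLa cells after palmitate loading. Her cells are at risk of the same misfit. If uneven mixing is to blame, it might show as disagreement between positions on a spot, but the deciding test is resemblance to real droplets.

She should begin with the phospholipids DOPC and DPPC-d62. Ratios from 0 to 8 capture nearly every HeLa band shape, and the loaded droplets fall almost at pure DPPC-d62.

For her own cells, she should dry both series at 0, 1, 2, 4 and 8, record several positions each at her imaging temperature, and superimpose droplets from her most and least saturated treatments. Positions should agree and both extremes should match, apart from a slight overshoot by the most ordered droplets.

I would return the plan with that test substituted, and approve a full phospholipid series in half-unit steps once it passes, with droplets beyond it declared out of range.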